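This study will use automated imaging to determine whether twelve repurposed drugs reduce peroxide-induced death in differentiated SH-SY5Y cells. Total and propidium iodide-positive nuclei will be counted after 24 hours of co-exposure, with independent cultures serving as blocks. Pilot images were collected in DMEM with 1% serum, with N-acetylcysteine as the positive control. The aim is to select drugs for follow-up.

No drug will be rejected on DMEM data alone, because that medium can suppress detectable rescue while N-acetylcysteine still works. Parallel cultures will enter serum-free Neurobasal-A with 0.4% antioxidant-free B27 one day before exposure, without drug pretreatment. At peroxide doses matched for injury, we will calculate protection from each medium's dead-cell fractions as 100 × (drug with peroxide − peroxide alone) / (vehicle − peroxide alone), report confidence intervals and test the drug-by-medium interaction. The effect's generality is uncertain, so 5 µM carnosic acid will serve as our check in both arms.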